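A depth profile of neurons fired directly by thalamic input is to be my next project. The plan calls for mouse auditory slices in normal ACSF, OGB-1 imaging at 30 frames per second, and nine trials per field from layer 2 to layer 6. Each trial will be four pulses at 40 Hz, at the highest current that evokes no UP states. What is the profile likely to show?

People will ask whether the dye can report single spikes, but nine trials at this frame rate should catch most cells that fire once per trial. My own doubt is that the assay is tuned on one phenomenon and then trusted to give a yes or no about another. If the second is harder to elicit, it sits at baseline and gets declared absent.

I'm reminded of typing the receptor CD16A by antibody. Staining that clearly identifies a variant on donor cells can miss it on engineered lines, probably because they have far less receptor on their surface.

My current is tuned on network bursts, while my verdict concerns individual cells, so I risk concluding that the thalamus fires almost nothing at any depth. Direct responders are a small minority anyway, which would make that easy to believe. What little is known of auditory slices supports the doubt: UP states often start below the current that short-latency spiking requires, probably ignited by a few excitable deep cells. I expect a few inconsistent responders, and an undercount.

I'll propose keeping the input strong and restraining the network instead. That means finding a current that evokes UP states trial after trial in normal ACSF, usually 50–100 μA, then moving to phosphate- and sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. I'll collect the profile there, once I've seen that the same current gives no bursts and an undiminished early field potential.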